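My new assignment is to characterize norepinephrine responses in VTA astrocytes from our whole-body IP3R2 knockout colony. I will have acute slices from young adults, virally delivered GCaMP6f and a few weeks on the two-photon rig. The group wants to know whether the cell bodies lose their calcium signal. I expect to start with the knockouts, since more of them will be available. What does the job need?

Before interpreting any knockout, I must show that wild-type VTA somata respond in my hands. Labs get different results for reasons nobody knows, and even 40 μM norepinephrine can leave wild types without an obvious response. If that happens here, hippocampal slices will be my positive control, and I will conclude nothing from silent VTA knockouts. The wild types therefore go first.

I also need a readout that can capture a partial loss. About nine in ten knockout somata can respond, so a tally would barely distinguish them from controls. Their signal, however, is a sustained rise reaching about a third of the height of wild-type oscillations, with roughly half the area in the first minute. It depends on stored calcium, probably released through other IP3 receptors.

I will put littermates through the same routine:

1. I will outline expressing somata at 820 nm, where calcium does not affect fluorescence, so that I do not select only responders.
2. I will image at 920 nm in 1 μM TTX, taking three baseline recordings of two minutes each before giving 10 μM norepinephrine for three minutes.
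3. I will convert traces to ΔF/F0 = (F − F0)/F0, holding F0 at its pre-drug value. Letting it slide could flatten a real plateau.
4. I will place onset where the whole-field trace crosses its baseline mean plus two standard deviations.
5. I will count cells that cross their own baseline mean plus four standard deviations within the next minute.
6. I will compare those cells' maximum amplitude, area and shape, omitting peak frequency because I cannot reliably separate knockout peaks.

These expectations come from lateral posterior VTA at around 50 days, so I will match that region and age. I am booking the first sessions for wild types, and my report will lead with amplitude, area and shape.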